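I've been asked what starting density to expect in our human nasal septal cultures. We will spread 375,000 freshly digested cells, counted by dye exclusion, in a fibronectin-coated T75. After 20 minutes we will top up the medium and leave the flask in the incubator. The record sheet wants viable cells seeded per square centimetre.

Death during digestion is the usual concern, but the count already excludes dead cells.

A short spell on an adhesive surface looks like a selection, and selections can defeat forecasts when unwanted cells bind too. With septal digests, about half can attach in 20 minutes, far above articular or progenitor figures, without a demonstrated gain in cultured markers, growth or matrix. Labs report mixed results, including on collagens and the potency of unattached cells, so anyone selecting should check yield and compare attached, unattached and unsorted populations.

For any of that to matter, though, something must separate the bound cells from the rest. At 20 minutes we only add medium. Nothing leaves the flask, so the number seeded is the number put in, however quickly they stick.

Ordinary division will do. I'll expect 375,000 cells over 75 cm², and enter the culture as unsorted digest seeded at 5,000 cells/cm².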